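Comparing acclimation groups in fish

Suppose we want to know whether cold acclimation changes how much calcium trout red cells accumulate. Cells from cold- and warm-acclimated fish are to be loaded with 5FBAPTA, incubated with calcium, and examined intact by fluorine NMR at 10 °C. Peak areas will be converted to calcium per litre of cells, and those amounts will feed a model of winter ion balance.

First compare one washed, partly calcium-loaded lysate at 20 and 37 °C, using an intensity reference and comparably strong signals. Seek a broad peak that increases the bound fraction when warmed and grows with added calcium. After calcium entry, human red cells show one near 7.3 ppm, probably from hemoglobin-bound complex, at the higher temperature only. Omitting it loses roughly a third of their warm lysates' calcium-dependent signal, although including it does not guarantee truer amounts. Unless two peaks prove sufficient for trout, wash and lyse both groups, record at 37 °C, and count the broad peak as bound.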